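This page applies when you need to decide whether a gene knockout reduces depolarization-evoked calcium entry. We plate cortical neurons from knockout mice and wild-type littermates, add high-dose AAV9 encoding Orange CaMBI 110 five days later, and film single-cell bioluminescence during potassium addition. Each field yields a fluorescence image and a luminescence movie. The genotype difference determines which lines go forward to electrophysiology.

1. Book both genotypes for day 4 after transduction, and stagger transductions for backups. Longer expression sounds helpful, but excess sensor gathers into puncta, sometimes extensively by day 5. Those cells fluoresce, yet barely luminesce and do not respond.
2. Count punctate cells at high magnification each day from day 3. The schedule rests on limited observations, so your counts take priority.
3. Start when fluorescence is diffuse and potassium raises a sister dish's bioluminescence. Faint, diffuse cultures may need another day. Replace punctate ones, imaging earlier or trying less virus, because waiting costs more cells.
4. Collect light efficiently so that you can record early. Use 100 µM furimazine, a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures.
5. Remove punctate cells before viewing responses, and report the fraction for each genotype. Unequal aggregation could imitate a calcium defect.
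6. Fit unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P, with plateau P, because substrate consumption lowers the baseline. Compare genotypes using L(t)/B(t) − 1, where L is background-subtracted luminescence.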